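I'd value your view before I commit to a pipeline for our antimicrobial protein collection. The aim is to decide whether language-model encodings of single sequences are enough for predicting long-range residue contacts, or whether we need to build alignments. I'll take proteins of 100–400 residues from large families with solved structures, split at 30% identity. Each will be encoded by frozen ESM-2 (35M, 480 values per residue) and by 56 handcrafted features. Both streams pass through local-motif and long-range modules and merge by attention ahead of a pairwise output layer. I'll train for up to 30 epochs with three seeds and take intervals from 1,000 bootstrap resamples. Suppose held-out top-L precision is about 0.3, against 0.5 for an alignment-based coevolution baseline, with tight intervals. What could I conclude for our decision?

The comparison has to separate a limit of single-sequence encodings from a limit of the particular encoder, and model size is my main concern. ESM-2 effectively stores family-level evolutionary patterns in its weights, and contact prediction improves steeply with its capacity. The 35M model is the second smallest in the series. To change your decision, a larger model would have to recover about 0.2 in precision, which is roughly the gain I would expect from moving to 650M or 3B. Your handcrafted features and downstream modules are unlikely to restore information that the frozen encoder never learned.

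The readout could also cost you precision. Much of ESM-2's contact signal is most accessible in its attention maps, which are already pairwise, whereas your network must reconstruct pairs from per-residue vectors. Supervised training can partly do that, so I would rank this second. Tight intervals address neither issue, since every seed and resample shares the same encoder and design.

Large families also give coevolution its best conditions. That is fair if your collection is similar, but if many of your antimicrobial proteins have few homologues, the 0.5 will not transfer. Language models also weaken on such proteins, so check your collection's alignment depths before extrapolating either score.

You could conclude that this 35M pipeline is worse than coevolution on large families, but not that you need alignments. Before committing, run ESM-2 650M, and 3B if feasible, on the same held-out proteins using the supplied attention-based contact head, which needs no training. I would expect it to close much or all of the gap. Build alignments if a useful advantage remains at the family depths typical of your collection.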